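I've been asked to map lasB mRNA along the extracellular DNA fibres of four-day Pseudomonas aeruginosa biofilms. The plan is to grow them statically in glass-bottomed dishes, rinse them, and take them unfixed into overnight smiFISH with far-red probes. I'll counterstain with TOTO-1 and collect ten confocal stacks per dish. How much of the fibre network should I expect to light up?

I'd be detecting a molecule by binding something to it while it is attached to something else. Any such measurement counts only the sites left free, so a well-covered target looks rare. Mouse TMC1 comes to mind: that protein reaches the cell surface yet takes up little surface label, probably because the lysines to be labelled lie against the membrane or are tied up in a salt bridge.

My probes need unpaired bases, and the RNA I want is complexed with the fibres, probably as RNA:DNA hybrids. So I should expect little or no signal, and could easily write down that the matrix has no lasB when it does.

Since the DNA shields the transcript, I have to digest part of the very thing I'm imaging. Before hybridising, I'll give parallel dishes 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, then rinse. The useful range should be 0.05–0.1 mg/mL, with fibres beginning to fragment at the top. Scrambled-probe controls get the same digestion. I'll keep the undigested dish as my structural reference and use the lowest dose that gives clear signal on continuous fibres.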